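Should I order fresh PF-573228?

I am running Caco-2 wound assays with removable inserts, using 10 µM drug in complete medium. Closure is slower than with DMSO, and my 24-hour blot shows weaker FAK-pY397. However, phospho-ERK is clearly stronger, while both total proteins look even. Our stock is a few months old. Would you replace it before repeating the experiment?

Your weaker pY397 band shows that the stock is inhibiting FAK, so keep it. Caco-2 cells can respond to this compound with slower closure and increased phospho-ERK, starting within an hour and still evident a day later. That is not universal, as some lines lose phospho-ERK and others show no shift. Check your timing by repeating with one-hour and 24-hour lysates, comparing phospho/total ratios against DMSO harvested alongside them. Before calling the increase feedback, which remains unproven, try several doses plus an unrelated FAK inhibitor or knockdown.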